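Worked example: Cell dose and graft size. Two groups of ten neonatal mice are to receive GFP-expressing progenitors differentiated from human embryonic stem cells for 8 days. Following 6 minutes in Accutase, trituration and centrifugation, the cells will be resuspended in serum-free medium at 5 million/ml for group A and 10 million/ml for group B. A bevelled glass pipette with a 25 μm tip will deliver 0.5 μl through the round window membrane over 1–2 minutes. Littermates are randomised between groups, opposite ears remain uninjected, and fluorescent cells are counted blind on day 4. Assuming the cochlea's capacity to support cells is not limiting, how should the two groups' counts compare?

The nominal doses are 2,500 cells in group A and 5,000 in group B. Cells will be lost between suspension and counting, but the comparison changes only if the fraction lost depends on concentration.

Losses during dissociation and centrifugation precede the final dilution and are shared. The next hazard is shear at the tip. Delivering 0.5 μl in 1–2 minutes through a 25 μm opening gives a mean speed of roughly 1 cm/s and a wall stress of a few pascals, experienced for milliseconds near the tip. That is well below what normally ruptures cells, and progenitors roughly 10–15 μm across can pass singly. Even appreciable damage would remove the same fraction from both groups, since flow and geometry are identical.

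Cells could also remain in the pipette through settling or clogging. At these concentrations they occupy only about 0.5–1% of the volume, so they settle essentially independently and crowding is slight. Clumps could block the tip, but a well-dispersed suspension, mixed before loading, should not produce a large systematic difference.

After delivery, some cells will reflux through the puncture, leave by the cochlear aqueduct or die before attaching. With equal volumes and rates, these losses should be roughly proportional. Survivors may divide, and denser cells may support one another slightly, but there is little reason to expect a twofold density difference to change survival or division greatly over four days. GFP detection is the same in both groups, and the opposite ears help reveal background or spread.

Group B should therefore have about twice as many fluorescent cells as group A. Absolute counts may be well below the injected numbers, but the expected ratio remains approximately 2:1.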